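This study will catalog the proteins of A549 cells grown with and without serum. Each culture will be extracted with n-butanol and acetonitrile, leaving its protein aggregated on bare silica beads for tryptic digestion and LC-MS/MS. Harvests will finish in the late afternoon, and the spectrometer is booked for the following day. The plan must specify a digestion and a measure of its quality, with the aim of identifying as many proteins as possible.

Leaving standard trypsin overnight at room temperature, then approving it for its few missed cleavages, would sacrifice identifications. That measure describes only detected peptides. On these beads, the rapid protocol finds about 25–30% more proteins while missing more cleavages, although the figure comes from one cell line.

Quality will therefore be judged by protein and peptide identifications and sequence coverage. We will adopt the whole rapid protocol: supplier's buffer with 5 mM TCEP and 20 mM chloroacetamide, heat-stable trypsin at 1:25 enzyme:protein, and 60 minutes at 60 °C and 1,000 rpm.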